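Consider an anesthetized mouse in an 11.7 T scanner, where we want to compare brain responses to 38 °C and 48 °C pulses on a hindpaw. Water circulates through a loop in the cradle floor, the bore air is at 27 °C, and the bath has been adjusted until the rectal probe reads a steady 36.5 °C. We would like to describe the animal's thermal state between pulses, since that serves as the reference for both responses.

A steady core temperature means only that heat gained equals heat lost. Let L be the loss to the surroundings and M the metabolic heat, which anesthesia lowers. The floor must supply L − M. Through a contact area A with conductance k per unit area, it delivers approximately kA(Tcontact − Tcore). Equating these gives

Tcontact − Tcore = (L − M) / (kA).

Cooler air raises L, and poorer contact lowers A. Either makes the contact hotter, while the operator's adjustments keep the rectal reading unchanged. Halving A, for example, roughly doubles the excess. On a conventional cradle, the interface can reach 44–47 °C while the back remains around 35 °C. Since heat nociceptors begin firing at about 40–42 °C, our reference period may contain noxious stimulation.

The procedure follows from the equation.

1. Because k and A are poorly known, Tcontact must be measured. Calibrate thin fiber-optic probes, including at field, where some read several degrees low.
2. Because heat enters unevenly, the crucial site is the interface above the loop. Read it in the bore at stable core temperature. Also read the mid-trunk and front interfaces, back, scalp and air, keeping each value separate.
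3. Because the excess vanishes as L approaches M, cut heat loss whenever contact exceeds about 39 °C. Ideally, support the mouse on a grid in air near 36 °C, with the chamber's floor and shell heated independently.
4. The gradients should now nearly disappear, so verify that rectal, dorsal and ventral values hold within about 0.5 °C of target.
5. Compare those values with both pulses measured at the paw, which may be a couple of degrees below the thermode setting.

The derivation gives interface temperature, and receptors within the skin may be cooler. It also says nothing about BOLD amplitude. Ongoing noxious input may inhibit responses elsewhere, but even warming has not been shown to enlarge them.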